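Dear student,

Anyone preparing cells for RNA sequencing might assume that digesting tissue on ice keeps it as it was in life. Cold does slow transcription, but the cells still turn on heat shock genes, along with others peculiar to chilling. Use that sample as your reference, and you count the preparation's effects as native biology.

The general difficulty is that even the sample you trust most has been handled, and has had time to react. That brings me to your plan.

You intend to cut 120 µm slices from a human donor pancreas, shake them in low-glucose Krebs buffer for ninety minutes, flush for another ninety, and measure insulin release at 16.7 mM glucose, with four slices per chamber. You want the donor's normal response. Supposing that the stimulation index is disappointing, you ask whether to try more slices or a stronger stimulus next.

Your fresh slice is that ice-cold digest: apparently pristine, but just cut out of an organ. Where the sequencer sees too much stress, you would see too little function, and might dismiss a good donor. Neither of your changes addresses that. You do have an advantage, since your tissue can be cultured while the disturbance subsides.

Slicing temporarily damps the insulin response to glucose, probably as a stress reaction, and your three hours in buffer are unlikely to undo it. So what I'd try next is about 24 hours of recovery, a workable interval though not a proven optimum. Set consecutive slices aside on cutting day. Use coated dishes with a gas-permeable base, because submerged transwells may starve the core of oxygen. Keep up to three slices per millilitre at 30 °C with protease inhibitors, feed every 8–12 hours, and take your baseline from those.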